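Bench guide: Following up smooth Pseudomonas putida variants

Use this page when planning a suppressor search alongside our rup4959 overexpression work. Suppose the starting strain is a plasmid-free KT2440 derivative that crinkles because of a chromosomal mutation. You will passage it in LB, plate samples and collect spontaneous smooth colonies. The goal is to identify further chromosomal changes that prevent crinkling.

1. Treat stable smooth variants as chromosomal candidates. Curing and remating matter when crinkling depends on pBBR1 rup4959 plasmids, some of which reportedly appear rearranged after electroporation. This strain has no plasmid, so those precautions do not apply.

2. Restreak beside the parent for 48 hours at 30°C to confirm that smoothness is inherited.

3. Plan to compare variant and parental genomes, then restore each candidate's parental allele, since passaging can also accumulate irrelevant mutations.

Send the stable variants and their parent straight for genome sequencing.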